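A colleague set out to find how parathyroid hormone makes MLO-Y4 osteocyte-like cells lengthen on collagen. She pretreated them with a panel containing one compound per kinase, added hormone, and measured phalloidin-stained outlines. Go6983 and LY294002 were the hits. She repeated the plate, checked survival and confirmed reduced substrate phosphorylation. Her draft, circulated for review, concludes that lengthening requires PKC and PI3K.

Most people would start with this panel and count two kinases. However, both hits reportedly affect L-type calcium channels, and her controls would pass even if that alone stopped lengthening.

She should retest with wortmannin and a PKC pseudosubstrate, confirming sustained inhibition and replacing wortmannin as it decays. She should also run dose ranges of nifedipine and diltiazem, plus PMA without hormone to probe sufficiency. If cells lengthen while a kinase is demonstrably suppressed, its original hit was probably off-target. Until independent perturbations agree, the draft should say only that lengthening is sensitive to Go6983 and LY294002.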